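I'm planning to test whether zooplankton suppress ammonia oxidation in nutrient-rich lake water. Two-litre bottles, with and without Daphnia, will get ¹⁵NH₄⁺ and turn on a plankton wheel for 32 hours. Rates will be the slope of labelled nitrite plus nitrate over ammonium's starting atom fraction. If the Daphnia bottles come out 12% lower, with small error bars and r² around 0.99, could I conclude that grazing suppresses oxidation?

You would be comparing two estimates that both rest on an unverified constant. When such a constant is wrong, the fitted quantity makes up the difference, and it needn't do so equally in both groups. People measuring pollutant uptake by plastics can rank materials backwards this way, because a single exponential anchored at zero hides each material's initial burst inside its rate constant.

Your constant is the atom fraction. Daphnia excrete unlabelled ammonium, so I would expect the fraction to fall faster in their bottles. Each mole oxidised would then carry less ¹⁵N, and you could mistake excretion for suppression.

You therefore couldn't draw that conclusion from 12%. Error bars miss a shared bias, and a rate nearly 30% low can still give your r². Follow the ammonium fraction and use its time average, or add matched ¹⁵NO₂⁻ bottles to both treatments. In those, with f as nitrite's mean ¹⁵N fraction, nitrite oxidation is Δ[¹⁵NO₃⁻]/(f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation. Check that the label lost from nitrite turns up in nitrate, and report suppression only if the corrected or independent rates still show it.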